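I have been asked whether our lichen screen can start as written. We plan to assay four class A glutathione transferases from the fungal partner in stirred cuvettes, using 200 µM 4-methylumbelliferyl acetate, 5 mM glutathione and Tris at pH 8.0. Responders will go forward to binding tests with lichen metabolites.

I notice that four different proteins inherit one recipe. Any that naturally work under other conditions will look worse than they are. Cell biologists meet this when making dopamine neurons: a medium and cocktail used for fibroblasts serve glial progenitors badly, though those cells convert well in a simpler formulation.

Glutathione could be my unwanted additive, in which case I would drop enzymes that we could have used.

Class A isoforms from other fungi can cleave this ester slowly without glutathione, and supplying it makes some faster and others undetectable. I can't assume that ours match, so I will run each with and without it, with an enzyme-free cuvette for both conditions. I will use 2 µM protein and follow it for an hour, because nanomolar enzyme could look dead. A clear slope over the matching blank in either run will count. If the glutathione-free reaction works, I will test the metabolites by their inhibition of it.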